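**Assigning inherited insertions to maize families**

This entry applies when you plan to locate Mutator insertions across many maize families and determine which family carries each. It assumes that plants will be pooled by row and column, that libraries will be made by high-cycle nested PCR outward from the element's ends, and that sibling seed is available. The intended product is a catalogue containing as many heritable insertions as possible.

1. Choose transposition-inactive plants. Even a few active ones might swamp their pools with somatic sites, so scrutinize calls where any such pools cross.

2. Take row tissue and column tissue from leaves on opposite sides of each plant. These are thought to come from separate cell lineages, in which case a somatic insertion would enter just one pool.

3. Shift reverse-read starts eight bases left and sum both ends. The nine-base target-site duplication otherwise gives one insertion two coordinates.

4. Divide counts by each pool's total reads, so that pools sequenced to different depths can be compared.

5. Call a site germinal when it occurs in exactly one row and one column, accepting either end at any abundance. This step matters most. Requiring both junctions discards about a quarter of sites, even with deep sequencing. Requiring a typical heterozygote's count discards weak insertions, since counts span several hundredfold, far beyond what genotype explains. If terminal-repeat variants and flanking sequences alter amplification efficiency, many cycles would magnify small differences into this unevenness.

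6. Do not filter on agreement between pools. Insertions detected in both usually agree within twofold, but tenfold differences occur.

7. Set aside row-only and column-only sites as suspected somatic events, remembering that a real insertion could have missed a pool. Genotype sites found in several rows and several columns, because their family is ambiguous.

8. Count the one-ended or weak calls. Test about 20 by locus-specific PCR beside about 20 strong, two-ended calls, since a longer list is not necessarily a more accurate one. Use several siblings or progeny per call, as many insertions segregate.

9. Compare confirmation rates. When they are about equal, enter both classes in the catalogue. When one-ended or weak calls fall short, raise the minimum read count or require confirmation for that class.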